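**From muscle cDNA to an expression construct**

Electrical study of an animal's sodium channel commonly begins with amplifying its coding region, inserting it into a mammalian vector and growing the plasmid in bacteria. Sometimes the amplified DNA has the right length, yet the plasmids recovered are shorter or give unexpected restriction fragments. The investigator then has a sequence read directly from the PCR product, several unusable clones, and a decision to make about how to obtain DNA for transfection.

Such clones probably arise when an insert burdens *E. coli* and cells carrying rearranged copies outgrow the rest. Standard codon optimization targets expression, so it can leave the gene unstable. Instead, resynthesize it to differ as much as possible from the native DNA while encoding the same protein. Choose the most dissimilar synonymous codon at each position, remove new repeats and promoter-like motifs, and disable the supplier's optimizer. The evidence is narrow, coming from poison frog NaV1.4, so confirm stability by regrowing and fully sequencing your plasmid.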